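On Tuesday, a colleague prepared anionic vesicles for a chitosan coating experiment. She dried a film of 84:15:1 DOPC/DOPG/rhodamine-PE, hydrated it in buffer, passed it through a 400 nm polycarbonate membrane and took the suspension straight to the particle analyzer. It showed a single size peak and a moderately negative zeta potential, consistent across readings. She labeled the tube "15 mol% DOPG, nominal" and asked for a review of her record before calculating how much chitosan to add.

The label is appropriate. A weighed ratio becomes misleading when small vesicles are fused inside fluorinated-oil droplets and then released, since DOPC and the dye survive that process only about a third as well as DOPG. Such batches need a starting mix adjusted for measured retention.

Her vesicles went directly from hydration and extrusion to measurement, and neither step detectably shifts the composition. Reducing the DOPG in her recipe would simply put her below target. She should calculate the chitosan dose using 15 mol% DOPG and proceed with the coating.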